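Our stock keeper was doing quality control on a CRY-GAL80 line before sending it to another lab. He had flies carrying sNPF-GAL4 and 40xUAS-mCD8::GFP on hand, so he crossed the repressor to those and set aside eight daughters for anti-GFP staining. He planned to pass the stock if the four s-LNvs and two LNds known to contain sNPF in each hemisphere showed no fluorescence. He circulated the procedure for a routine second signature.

This test could easily pass a stock that had lost GAL80 altogether. Without any repressor, sNPF-GAL4 gives about zero detectable s-LNvs or LNds per hemisphere in females, and fewer than 0.5 of each in males. Containing the peptide does not guarantee that a cell expresses the driver, and antibody staining of a 40xUAS reporter does little to close the gap.

The essential change is to use a driver that dependably labels the cells in question. A broad clock driver such as tim-GAL4 covers both groups. He should compare siblings with and without the repressor, and confirm that the cells are green in those without it.

If the receiving lab specifically needs the sNPF-GAL4 combination characterized, he should proceed as follows.

1. He should measure the unrepressed baseline in each sex. The figures above are tentative and specific to one line, so they guarantee neither empty female brains nor better labeling in males.
2. He should collect around ZT20, locate neurons by Timeless and PDF staining, and only then assess GFP. Mushroom body signal in the baseline flies confirms the cross and the antibody.
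3. He should budget k/(2rf) brains to find k positive cells, where r is baseline positives per hemisphere and f is the share of hemispheres that are scorable. For illustration, eighteen cells at r = 0.2 and f = 0.9 would take fifty control brains.
4. If the baseline is essentially zero, he should recommend another driver or state a limit. After n wholly negative brains, the 95% upper bound on the proportion with labeling is 1 − 0.05^(1/n). Eight would still allow about 31%.
5. He should record the numbers of animals, hemispheres, identified cells and positives.

The shipping note should explain that dark cells may retain peptide or functional effector, and that behavioral effects of the repressor could arise in other neurons it shares with the driver.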